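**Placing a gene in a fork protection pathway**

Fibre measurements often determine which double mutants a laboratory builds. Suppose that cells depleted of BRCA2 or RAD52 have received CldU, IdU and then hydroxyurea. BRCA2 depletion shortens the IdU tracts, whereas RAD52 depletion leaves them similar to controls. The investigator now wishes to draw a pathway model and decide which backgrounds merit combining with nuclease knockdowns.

Measure tracts after S1 nuclease digestion before excluding any gene from the pathway. Ordinary spreading detects loss of both nascent strands, as occurs without BRCA2. Loss of just one leaves a labelled strand that looks intact, so a model based on those lengths can omit a real protective factor.

After stalling, permeabilise attached cells for 5–10 minutes in sucrose-containing buffer with 0.5% Triton X-100. Wash, then apply 20 U/mL S1 for 30 minutes at 37°C in 30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl and 5% glycerol, pH 4.6. This removes the unpaired survivor. Wash again, collect by scraping, and spread. Run each background with and without enzyme, and with and without 50 µM mirin during stalling, alongside unstalled cultures.

Provisionally place a gene in opposition to MRE11 if its depletion shortens digested IdU tracts relative to digested controls and mirin reverses this. Check for gaps using strand-selective native IdU staining, and for breaks using neutral comets. Support for RAD52 behaving this way is narrow, and its proposed role in helping MUS81 remove the leftover flap remains an inference.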